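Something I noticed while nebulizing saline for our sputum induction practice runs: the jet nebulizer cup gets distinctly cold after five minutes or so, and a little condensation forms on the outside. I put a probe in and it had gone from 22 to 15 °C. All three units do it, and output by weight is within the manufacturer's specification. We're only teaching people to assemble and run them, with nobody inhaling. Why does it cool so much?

That is normal evaporative cooling, and a 7 °C drop is typical for a jet nebulizer. The jet breaks the saline into droplets with an enormous combined surface area, and water evaporates from them until the passing air is nearly saturated. Most droplets hit the baffle and drain back, now chilled, into the cup. Each gram evaporated takes about 2.4 kJ, so a few millilitres cool quickly, levelling off once heat from the room balances the loss. Expansion of the compressed air contributes little.

The condensation is room moisture collecting where the cup has fallen below the dew point, as on a cold drink. Your units are fine, and it is worth telling trainees to expect this so they don't mistake it for a leak.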